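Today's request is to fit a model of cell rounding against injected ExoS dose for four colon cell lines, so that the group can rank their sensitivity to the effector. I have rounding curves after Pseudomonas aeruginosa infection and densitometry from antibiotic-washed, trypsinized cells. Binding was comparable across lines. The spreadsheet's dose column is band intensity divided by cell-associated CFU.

That CFU denominator pools surface and internalized bacteria. Uptake can differ severalfold despite comparable binding, and trypsin spares ExoS from internal bacteria, so a line that engulfs more could look heavily dosed and falsely insensitive. Before fitting, I'll request matched slides, with bacteria stained in one color before permeabilization and another afterward. I'll count internal bacteria, which carry only the second color, separately from external ones. If the bands follow internal counts, I'll relabel the column as cell-associated ExoS and withhold the ranking. If uptake is similar or negligible, I'll fit the model.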